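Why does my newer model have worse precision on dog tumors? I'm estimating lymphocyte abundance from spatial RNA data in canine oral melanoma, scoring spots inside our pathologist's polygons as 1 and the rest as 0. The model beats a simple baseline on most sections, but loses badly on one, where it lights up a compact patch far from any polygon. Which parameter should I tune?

**Best answer:** A compact patch far from any polygon could be a whole infiltrate that nobody outlined, in which case your model is losing points for being right. Check before tuning. Take both models' high-scoring spots outside the polygons, as many random spots, and some from inside. Ask a different pathologist to grade infiltration in shuffled, spot-sized crops, with origins and scores hidden. If the disputed crops outgrade the random ones and resemble the polygon crops, the annotation is probably incomplete. If they resemble random crops, suspect the model. Never relabel from predictions alone.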